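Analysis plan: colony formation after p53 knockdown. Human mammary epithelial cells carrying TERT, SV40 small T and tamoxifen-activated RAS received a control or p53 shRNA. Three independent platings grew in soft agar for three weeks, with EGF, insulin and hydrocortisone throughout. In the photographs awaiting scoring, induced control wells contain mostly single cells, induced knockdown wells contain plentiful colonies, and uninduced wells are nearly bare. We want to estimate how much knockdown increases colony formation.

We will analyze these plates as grown. Continuous EGF, insulin and hydrocortisone can conceal an effect of p53 loss by letting p53-intact controls form abundant colonies, which would call for omitting them for the first three days. Our induced controls remain mostly single cells, so that masking is absent and withdrawal is unnecessary.

We will score coded images with one size threshold, divide colonies by cells seeded, and average technical replicates. We will then report the mean difference between knockdown and control, paired by plating, with its confidence interval and the uninduced values alongside.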